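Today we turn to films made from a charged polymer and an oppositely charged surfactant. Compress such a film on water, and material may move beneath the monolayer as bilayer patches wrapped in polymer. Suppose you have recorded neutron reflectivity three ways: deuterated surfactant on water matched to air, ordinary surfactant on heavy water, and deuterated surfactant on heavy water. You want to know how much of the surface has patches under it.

Remember that you made three different samples. We usually fit them as one structure, yet patch coverage may change with the isotopes. Two contrasts can agree on something like 40% while the doubly deuterated sample shows none. Impose a single number, and it may describe none of your films.

So begin by simulating every contrast, from no patches to more than you expect. Each layer's scattering length density is the sum of its components' values weighted by volume fraction, corrected for proton exchange. You will see that deuterated bilayer almost matches heavy water, so that contrast mainly sees the wrapping. Your zero model must therefore drop the polymer under the bilayer too, keeping only what binds the monolayer.

Now fit. Chains, headgroups, bound polymer and the deeper thicknesses are common to all curves. The deeper surfactant and polymer fractions belong to each curve and may vanish. Prefer this to full sharing only when it fits clearly better.

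Read zero as "nothing resolved", and follow up with repeat films and ellipsometry for each composition. The mechanism is unproven, and we cannot predict the effect in a new mixture. For simple monolayers, carry on sharing.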